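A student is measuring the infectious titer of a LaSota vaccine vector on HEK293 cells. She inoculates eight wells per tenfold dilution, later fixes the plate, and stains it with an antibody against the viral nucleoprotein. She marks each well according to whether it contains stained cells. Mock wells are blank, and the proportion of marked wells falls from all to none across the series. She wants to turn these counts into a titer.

Most people would simply calculate TCID50 from the counts, and these questions test that choice.

**When does HEK293 understate LaSota titers?** It can when wells are judged by cell damage, since vaccine constructs may cause only scattered rounding. Vero in VP-SFM makes damage clearer.

**Does that apply here?** It does not, because her antibody reveals infected cells whatever their shape.

**How should she proceed?** She should keep her plate and apply the usual Spearman–Kärber calculation to the stained fractions, reporting the result as an immunostaining titer on HEK293.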